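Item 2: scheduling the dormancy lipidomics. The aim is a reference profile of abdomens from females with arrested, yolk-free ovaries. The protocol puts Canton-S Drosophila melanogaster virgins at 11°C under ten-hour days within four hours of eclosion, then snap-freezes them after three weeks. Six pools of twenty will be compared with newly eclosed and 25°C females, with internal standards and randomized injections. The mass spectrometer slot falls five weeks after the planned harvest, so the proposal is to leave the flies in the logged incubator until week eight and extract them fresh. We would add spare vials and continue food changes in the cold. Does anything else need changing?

Moving the harvest from week three to week eight changes the biological sample as well as the date. The protocol works because newly eclosed females are chilled before yolk deposition begins and are collected while the arrest still holds. Transfer within four hours secures the first condition, but the extension puts the second in doubt.

Reproductive dormancy in Drosophila melanogaster is shallow. At 11°C ovarian development is strongly suppressed without being permanently stopped, and Canton-S females can resume vitellogenesis over longer periods despite unchanged cold and short days. By week eight, an appreciable fraction may carry yolk. The incubator log would rule out accidental warming but could not reveal this spontaneous escape. Spare vials and food changes protect against deaths and starvation, and likewise do nothing to guarantee arrested ovaries.

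Such escape would bear directly on the measurement. Vitellogenesis moves lipid from the fat body into oocytes and alters abdominal glycerides and phospholipids. A few developing females in each pool of twenty could shift all six pools together, giving a reproducible profile of a mixed state. Internal standards and randomized injections correct analytical variation and would leave that bias intact. Selecting yolk-free females by dissection at week eight is possible, but adds handling and yields an older, selected subset with five more weeks of drawing on its reserves.

The competing risk is deterioration in storage. Fresh extraction avoids oxidation and hydrolysis, but these are slow in intact, snap-frozen tissue kept sealed at minus 80°C. The original protocol already includes freezing, and five weeks of storage is routine for lipidomics. That is a much smaller uncertainty than whether the females remain dormant.

The extension should therefore be dropped. The flies should be snap-frozen at three weeks as originally specified and held at minus 80°C, with the newly eclosed and 25°C groups frozen at their intended ages and stored the same way. All groups can then be extracted together shortly before the mass spectrometer slot.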